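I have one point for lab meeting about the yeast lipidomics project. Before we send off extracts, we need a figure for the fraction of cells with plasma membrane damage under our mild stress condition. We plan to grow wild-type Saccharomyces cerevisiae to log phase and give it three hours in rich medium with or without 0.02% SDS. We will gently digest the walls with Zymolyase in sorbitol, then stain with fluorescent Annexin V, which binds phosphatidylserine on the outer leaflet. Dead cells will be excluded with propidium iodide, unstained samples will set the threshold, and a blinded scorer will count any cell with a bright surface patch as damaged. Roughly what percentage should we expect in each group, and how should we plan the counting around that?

My first instinct is a few percent positive without SDS and many more with it. But what would give a living, uninjured yeast cell a bright patch?

Autofluorescence is covered by the unstained threshold, and propidium iodide should remove most cells in which Annexin reaches the inner leaflet. Blinding deals with wishful scoring. None of these helps if healthy cells really bind the probe.

Could they? I know that every division leaves the mother a chitin-rich bud scar, at a site where membrane was remodelled during cytokinesis. Zymolyase mainly attacks glucan, so scars resist it. Phosphatidylserine might be exposed there, or the remnant might hold probe or tug on the membrane during digestion. That is a risk I cannot confirm from here, but roughly half of log-phase cells have already divided, so it could make the background enormous when one patch suffices.

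Subtracting the untreated value would only work if that background stayed constant. Three hours is about two doublings, enough for SDS to shift the proportions of mothers, daughters and cells stalled in division. More positive cells could then appear without any additional wounds. Position would help distinguish these explanations, since division patches should sit at necks and scars.

Digestion could also create patches elsewhere, especially if SDS has altered the wall. Both groups receive enzyme, but that does not guarantee equal injury or equal probe access. A difference produced that way should change with digestion time.

For planning, I would guess 20 to 50 percent positive in controls, and somewhat more with SDS, perhaps 40 to 70. I have little confidence in those ranges, but enough doubt about a near-zero baseline to change the scoring.

I will count about 200 cells per group in each of three independent cultures, counterstaining with Calcofluor to score patches at necks and scars separately. In the first pair, I will compare two digestion times. The figure for lab meeting will be the SDS-associated excess of live cells with patches away from division sites, provided it holds at both times.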